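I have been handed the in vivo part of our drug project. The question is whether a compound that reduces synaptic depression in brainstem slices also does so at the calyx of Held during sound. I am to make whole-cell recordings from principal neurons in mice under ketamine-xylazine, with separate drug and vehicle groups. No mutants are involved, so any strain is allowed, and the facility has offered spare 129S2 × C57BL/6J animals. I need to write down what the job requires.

The usual choice would be to accept the hybrids for their durable hearing and average every cell, but that would leave my vehicle group with almost no depression for the drug to reduce. Their neurons fire spontaneously at roughly twice the C57BL/6J rate, which probably keeps the terminals depressed before any sound arrives. Patching the postsynaptic cell does nothing to remove that incoming activity.

I will therefore order pure C57BL/6J mice, use them at 30–60 days, and screen their hearing with auditory brainstem responses. Littermates will be split between treatments.

In every recording I will first count spontaneous calyceal inputs. I mainly need cells under 20 Hz, so I should plan on two to three times as many recordings as my power calculation asks for.

Each 4 s sweep will carry 400 ms of broadband noise at 80 dB SPL, which should drive about 150 Hz, and then another burst after a gap of 40–1280 ms to track recovery. Since the action potential hides the EPSP peak, I will use the maximum rate of rise. My outcome is its mean during the closing 50 ms of the first burst, divided by its mean before sound.

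I will plot this against spontaneous rate and test drug against vehicle on each side of 20 Hz, because busy cells would water down a pooled effect. I must also compare spontaneous and evoked rates between treatments. A compound that merely raises resting activity could give exactly the result we hope for.

The strain advice comes from few animals, and my benchmarks are for extracellular recordings. I will run vehicle mice first, looking for quiet cells that drop to about 60% and a recovery constant near 200 ms. If those are missing, I will recheck firing rates and hearing before dosing anything.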